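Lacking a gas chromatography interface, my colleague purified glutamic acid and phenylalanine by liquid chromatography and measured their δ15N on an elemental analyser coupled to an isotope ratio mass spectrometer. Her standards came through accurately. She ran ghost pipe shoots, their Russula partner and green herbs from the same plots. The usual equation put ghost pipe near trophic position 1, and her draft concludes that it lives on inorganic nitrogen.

Such values arise, on any instrument, when a fungus enriches glutamic acid and the plant feeding on it then enriches phenylalanine, by perhaps 10–20‰. Subtraction cancels the two effects, so her conclusion does not follow.

She should keep the compounds apart, calculating ghost pipe minus the plot's herb mean, and ghost pipe minus Russula, for each. Fungal organic nitrogen is indicated if both clearly exceed the herbs' variation and phenylalanine shows the larger rise over Russula. Fungal comparisons remain scarce, so her own Russula values are the best check on that rise.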